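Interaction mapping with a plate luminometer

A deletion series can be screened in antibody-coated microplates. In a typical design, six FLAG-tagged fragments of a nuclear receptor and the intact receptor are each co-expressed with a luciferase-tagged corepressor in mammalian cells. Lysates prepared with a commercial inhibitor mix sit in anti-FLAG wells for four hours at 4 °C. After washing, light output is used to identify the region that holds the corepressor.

A dim well may mean that the fragment was destroyed during capture. Truncation can expose degradation signals, and neither chilling nor a conventional mix reliably stops the proteasome. The luminometer cannot distinguish this loss from weak binding.

Supplement the mix with fresh MG-132 at 20 µg/mL in every lysate and diluent, including controls. That dose has little documentation beyond one Oct4 deletion, so let a pilot with and without the drug decide whether it is needed. At the start and end of capture, harvest replicate wells in SDS sample buffer, pooling bound and unbound material. Blot for FLAG and corepressor. Survival, the final signal divided by the initial signal, should be close to one for every protein. Reduce capture time or modify the inhibitors until it is.

Fragments may also change corepressor abundance, so read each input. The score is bound light divided by input light, minus the same fraction for corepressor alone. Compare scores at similar bait capture. If DNA replaces antibody as the capture reagent, choose a site whose arrangement supports the complex.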